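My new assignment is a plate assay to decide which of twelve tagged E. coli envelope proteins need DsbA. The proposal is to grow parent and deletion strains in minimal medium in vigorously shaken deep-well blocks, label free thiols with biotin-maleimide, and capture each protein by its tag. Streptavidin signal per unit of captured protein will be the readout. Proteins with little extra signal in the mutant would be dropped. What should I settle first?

A thiol label reports the state of accumulated protein without revealing what oxidized it. Some DsbA substrates, such as OmpA, remain substantially oxidized in an aerated mutant, where air may form their disulfides directly. Much of that oxidation depends on the oxygen available while the cells grow. A real substrate could therefore give me little extra biotin signal, however evenly the block is shaken.

So the growth step needs changing. I will put both strains in completely full 15 mL screw-cap tubes alongside the aerated wells. Every culture will go straight into ice-cold trichloroacetic acid, 10% (w/v) final, before identical lysis and labeling in air. I will compare mutant tubes with parent tubes, and mutant wells with parent wells.

I should not assume that our background and tagged constructs will follow suit. I will first take the weak responders through an alkylation gel shift, with duplicate cultures of both strains in both conditions. If full tubes pull the strains further apart while the parent stays oxidized, I will build them into the screen before dropping any protein.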